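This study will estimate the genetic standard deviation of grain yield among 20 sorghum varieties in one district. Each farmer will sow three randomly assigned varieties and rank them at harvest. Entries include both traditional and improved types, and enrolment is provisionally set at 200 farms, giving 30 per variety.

Ranks arise from genetic differences plus plot noise, so widely separated varieties seldom swap places. The best and worst then receive vast variances and negligible weight, biasing genetic SD downward. We will retain 30 farms per variety if we expect genetic SD below twice residual SD; otherwise, we will budget for possibly over 100. Because these guides are approximate, we will first simulate our design on both sides of that ratio. We will fit Thurstonian means, followed by random-variety REML weighted by reciprocal quasi-variances. Should tail variances explode, we will add farms or publish only the order.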